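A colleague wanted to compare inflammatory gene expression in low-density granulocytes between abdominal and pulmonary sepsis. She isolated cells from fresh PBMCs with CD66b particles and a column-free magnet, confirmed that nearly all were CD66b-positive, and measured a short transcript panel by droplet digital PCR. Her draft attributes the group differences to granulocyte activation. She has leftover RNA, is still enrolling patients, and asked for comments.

The attribution is premature, because she never stained for CD14. Septic PBMCs can yield two populations on CD66b particles: bright CD14⁻CD15⁺ granulocytic cells and dim CD14⁺CD15⁻ monocytic cells. Her purity figure adds them together. Support for this is still thin, and the amount with her kit is unknown, so she needs to measure it.

For each new patient, she should stain cells before and after the magnet with a viability dye and antibodies to CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. The decisive plot is CD14 versus CD66b on viable singlets, with scatter limits that admit monocytes. Fluorescence-minus-one tubes establish what is positive, while the visible clusters establish dim versus bright. CD15 can corroborate the split but may be indistinct in sepsis. She should tabulate both proportions per patient, and can use microscopy to check double-positive events for aggregates.

To keep her granulocyte question, she should extract RNA from sorted CD66b-bright CD14⁻ cells, or add an initial CD14 depletion and verify the resulting product.

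Even a modest admixture matters, because monocytes usually give more RNA than mature neutrophils. Their RNA contribution is fr/(fr + 1 − f), with f their fraction of cells and r their relative yield per cell. Assuming f = 0.15 and r = 4, they would supply about 40%. In mixed samples, she should see whether VCAN and CSF1R rise with the measured fraction, then repeat the group comparison with that fraction as a covariate.

Assaying those genes in her leftover RNA could flag trouble, but cannot recover cell percentages. The draft should describe those samples as PBMC-derived CD66b⁺ cells that may include both lineages. Renaming them myeloid-derived suppressor cells would require showing T-cell suppression, and suppression by the mixture would still leave the responsible population unidentified.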